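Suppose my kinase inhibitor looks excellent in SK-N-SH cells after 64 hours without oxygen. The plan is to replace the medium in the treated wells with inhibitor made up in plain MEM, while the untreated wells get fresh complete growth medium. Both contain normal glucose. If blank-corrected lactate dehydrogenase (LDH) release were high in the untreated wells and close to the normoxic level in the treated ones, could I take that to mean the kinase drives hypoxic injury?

No, because my treated wells would also have lost their serum. That alone prevents most hypoxic injury in these cells when glucose is present, so an inactive compound could look superb. Moving everything into plain MEM would match the groups, but could leave no damage to prevent.

I should make up both inhibitor and vehicle in deoxygenated medium with 10% fetal calf serum. Given that labs get conflicting results on serum removal, I'll precede this with a drug-free run of both media, hypoxic and normoxic, at matched density. Readings on days one, two and three, each scaled to its own blank and lysis maximum, will show which medium gives more injury over its control.

Even a real rescue wouldn't yet establish a specific death pathway. Continuing protein synthesis promotes this injury, so an inhibitor that happens to slow translation should protect at least partly. I'll include 5 µg/mL cycloheximide as a benchmark and measure protein synthesis if my compound works. Provided the preliminary run favours serum, every well gets it for the entire exposure.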